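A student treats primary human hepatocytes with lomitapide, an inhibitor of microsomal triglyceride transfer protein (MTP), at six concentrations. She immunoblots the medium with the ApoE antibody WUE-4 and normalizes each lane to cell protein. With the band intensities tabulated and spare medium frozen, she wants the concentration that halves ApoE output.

**Can she fit the curve now?** No. WUE-4 under-detects sialylated ApoE even after SDS-PAGE, and MTP inhibition can increase sialylation, imitating reduced output.

**What should she fit instead?** She should incubate equal aliquots of every sample, vehicle included, with neuraminidase or buffer alone for an hour at 37°C, blot them together and fit the digested signals, provided extra enzyme adds nothing.

**Evidence for this bias is limited, so how can she tell whether it affected her?** She should divide each digested signal by its mock partner. Ratios that change with dose mean the original curve was distorted.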